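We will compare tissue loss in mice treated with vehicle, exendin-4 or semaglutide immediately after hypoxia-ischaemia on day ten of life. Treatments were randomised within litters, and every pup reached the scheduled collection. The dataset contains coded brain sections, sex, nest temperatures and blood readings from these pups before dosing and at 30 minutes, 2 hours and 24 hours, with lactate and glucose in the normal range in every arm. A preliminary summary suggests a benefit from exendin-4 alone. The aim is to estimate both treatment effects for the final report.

A null result for semaglutide can mislead when the drug makes injured pups hypoglycaemic, because the resulting damage and deaths may offset protection. Here, glucose stayed normal in the injured animals themselves, at both early and late readings, and none died. That explanation does not apply, so the standard comparison will proceed at the doses given.

1. An assessor unaware of treatment will outline intact tissue in both hemispheres at matched anatomical levels. Sections will be excluded only for technical damage, with reasons recorded before their codes are revealed.
2. Areas will be summed and multiplied by section spacing to obtain volumes. Percentage loss will equal 100 × (contralateral volume − ipsilateral volume) / contralateral volume. Each pup will contribute one value.
3. We will fit a linear mixed model with treatment and sex as fixed effects and litter as a random intercept. All randomised pups will be analysed in their assigned groups, and no scores need to be imputed for deaths.
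4. We will inspect residuals for skew and unequal spread. If either is marked, a permutation test that shuffles treatment within litters will provide a sensitivity analysis.
5. Each drug will be compared with vehicle using Dunnett's adjustment, and differences will be reported with 95% confidence intervals. We will also estimate the difference between the drugs directly, since significance for only one does not show that they differ.
6. Individual values will be plotted, with survival, blood readings and temperatures summarised alongside. Any cooling in a treated group will be noted as a possible contributor to its benefit.

If the semaglutide interval excludes a worthwhile reduction in tissue loss, we will conclude that this regimen gave no useful protection in this model. If the interval includes both no effect and a worthwhile one, we will call the result inconclusive. Any follow-up will address drug exposure, treatment timing and statistical power.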